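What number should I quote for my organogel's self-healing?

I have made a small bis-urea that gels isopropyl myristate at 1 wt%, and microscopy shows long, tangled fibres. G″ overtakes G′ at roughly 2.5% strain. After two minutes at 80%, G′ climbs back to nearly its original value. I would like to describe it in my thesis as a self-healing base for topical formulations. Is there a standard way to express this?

Quote at least two numbers, one for mild and one for severe deformation. Your gel flowed at 80%, but its network may have stayed largely intact. Such gels can rebound from fifty times their crossover and still remain soft after the several hundred percent involved in topical application.

Get a stable G′₀ on an unused sample at 1 Hz, using a linear probe strain, typically 0.01–0.1%. Alternate 3-minute bursts with 30-minute probe periods, raising the bursts from 100% to 700% in hundreds. After each, work out 100 × recovered G′ / G′₀, keeping the same denominator.

Later bursts inherit earlier damage, so reload separately for 100%, 700% and whichever strain gave about half recovery. Do three or four rounds of 10 minutes on and 50 minutes recovering, with longer rests throughout if G′ has not levelled off. If recovery collapses, examine the rim and retry with rough plates.

State the strains and times, and base the topical claim mainly on the harsh test. Few gels underpin the 700% figure, so show your whole strain series too.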